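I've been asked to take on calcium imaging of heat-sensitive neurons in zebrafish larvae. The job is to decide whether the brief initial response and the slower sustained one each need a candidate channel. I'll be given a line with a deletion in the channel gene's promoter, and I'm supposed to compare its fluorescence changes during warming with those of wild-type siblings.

I can't assume this deletion removes all function. In worm AFD neurons, a late CO2 rise grows in a tax-2 promoter mutant yet vanishes from null recordings. Fish may differ, but that is reason enough to check. I need a true null with the same sensor, and a separate change over baseline for each phase. If the null is faint, I'll call a phase missing only when wild type, dimmed to match at equal exposure, still shows it. I'll request the null now and image all three genotypes together.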